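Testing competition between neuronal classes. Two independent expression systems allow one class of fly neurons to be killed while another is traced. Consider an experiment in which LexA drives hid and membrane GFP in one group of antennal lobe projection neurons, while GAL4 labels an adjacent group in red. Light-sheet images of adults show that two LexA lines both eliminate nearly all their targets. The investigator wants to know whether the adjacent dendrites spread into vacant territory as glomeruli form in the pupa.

The territory may still be occupied at that time. Death and clearance can take days, leaving roughly half the membrane signal two days after driver onset, so lines that match in adults may differ greatly in pupae. That estimate comes from limited evidence in another cell type and needs checking locally. Image counterstained brains at the start, middle and end of glomerulus formation. In matched regions, calculate R = mean GFP / mean counterstain, then loss = 1 − mean R(ablated) / mean R(stage-matched controls). Choose the line with the greatest loss during that interval that preserves the lobe's structure.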